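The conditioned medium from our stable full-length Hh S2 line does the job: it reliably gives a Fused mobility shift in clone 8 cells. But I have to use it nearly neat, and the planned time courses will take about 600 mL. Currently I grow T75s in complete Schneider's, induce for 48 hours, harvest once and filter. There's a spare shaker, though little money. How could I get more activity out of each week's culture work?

I'd move the line onto the shaker and take two or three harvests from each dense culture. More cells per mL should give stronger medium, and repeat harvests save regrowing them.

1. Seed 50 mL at 1 to 2 million cells/mL in a 250 mL Erlenmeyer with a loose or vented cap, at 25 °C and 110 to 130 rpm. Well-rinsed, autoclaved glass is fine. Add 0.1% Pluronic F-68 against shear, allow two passages to adapt, and keep a T75 as backup.

2. Keep the serum, because its lipoproteins help carry lipid-modified Hh off the cells. Going serum-free could cost you activity. Also try a water-dispersible cholesterol concentrate at the supplier's 1×, from about five days before induction and in every medium change. Hh needs cholesterol to mature, S2 cells can't make it, and serum may not supply enough. The gain for your line is uncertain, so compare activity with an unsupplemented flask.

3. At about 5 million cells/mL, resuspend in fresh medium with 0.5 mM copper sulphate. Sample the first run on days two, three and four to find the best harvest time.

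4. Harvest at 300 g and return the cells to fresh medium with copper, thinning them if needed. Repeat every two days while viability stays above about 90%. Two 500 mL flasks holding 100 mL each, harvested three times, give your 600 mL even with no gain in potency.

5. Clarify at about 3,000 g and use a low-binding PES or PVDF filter. Compare activity before and after filtering once, since this form of Hh is sticky.

Test twofold dilutions against your present medium in the Fused assay, then pool the good harvests so that all the time courses share one batch. Check that a sample survives freezing before storing single-use aliquots at −80 °C. Make control medium from parental cells the same way, including copper and any cholesterol.

If it is still weak, try concentrating it fivefold by ultrafiltration with a 30 kDa cutoff, although serum makes this slow. If the cells dislike shaking, repeat harvests also work in static flasks. HhN medium is usually much stronger, but only suits experiments where the cholesterol modification doesn't matter.

You may also be able to cut demand, since one well of a 12-well plate under 0.5 mL should provide enough clone 8 lysate for a blot.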